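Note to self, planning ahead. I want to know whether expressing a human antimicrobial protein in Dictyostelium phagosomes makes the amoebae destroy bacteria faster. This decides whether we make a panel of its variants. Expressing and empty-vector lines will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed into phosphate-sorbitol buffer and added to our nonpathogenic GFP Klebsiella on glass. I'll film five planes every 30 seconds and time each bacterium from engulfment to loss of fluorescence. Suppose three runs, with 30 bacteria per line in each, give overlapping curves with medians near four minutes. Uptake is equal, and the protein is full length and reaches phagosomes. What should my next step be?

Your protein is intact, it reaches phagosomes, and both lines eat equally well, so the obvious failures are covered. Thirty-second frames could blur a tiny difference, but they would resolve a drop from four minutes to two. Bleaching should dim bacteria gradually, including uneaten ones, and five planes make it unlikely that many simply drift out of focus.

Now consider what makes a bacterium go dark. GFP is quenched by acid, so the signal can vanish as soon as protons flood the bacterial cytoplasm, well before anything is digested. That requires an acidified phagosome and a bacterium that can no longer hold its internal pH. It is a reasonable sign of injury, but it cannot come earlier than the acid does.

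Your controls reach that point in four minutes, and much of that time is probably spent acidifying the compartment and delivering its contents. A protein that punctured bacteria sooner might barely move the curve, while one that dismantled them afterward would be working in the dark. Overlapping curves therefore leave its activity unsettled, and more runs would only measure the same interval more precisely.

A red reporter is tempting, but these phagosomes become acidic enough to dim many red proteins too. It is more useful to keep the assay and weaken the amoeba's own attack, so that bacteria stay bright after the acid arrives. A kil1 knockout should provide that window, because it kills Klebsiella slowly while still acidifying its phagosomes.

I would hold the variant panel and repeat the comparison in kil1 knockout cells, making variants only if expression reproducibly shortens fluorescence lifetime in the phagosome. Confirm that the protein still reaches phagosomes there, and follow the rods in transmitted light to see whether earlier darkening also means earlier breakup. I am fairly confident this is the more revealing test, though success would show activity in a weakened host, without establishing faster destruction in normal amoebae.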